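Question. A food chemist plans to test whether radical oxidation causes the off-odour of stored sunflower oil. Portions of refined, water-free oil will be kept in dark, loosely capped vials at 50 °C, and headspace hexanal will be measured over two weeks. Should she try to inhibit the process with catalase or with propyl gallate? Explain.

Model answer. Inferring a mechanism from an antioxidant's effect can fail if the additive turns one oxidant into another that drives the response. Thus propyl gallate increases filopodia in starved U2OS cells, probably by converting superoxide to the signal H₂O₂, and catalase is the proper test there.

That complication needs a process driven by the H₂O₂ produced. In dry oil, however, hexanal comes from a chain reaction carried by lipid radicals. Propyl gallate interrupts this chain by donating hydrogen to lipid peroxyl radicals, so it removes the very species in question. Catalase does not remove them, and would not dissolve in the oil.

She should use propyl gallate, compare it with a matched vehicle control, and take a delayed rise in hexanal as support for radical oxidation.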